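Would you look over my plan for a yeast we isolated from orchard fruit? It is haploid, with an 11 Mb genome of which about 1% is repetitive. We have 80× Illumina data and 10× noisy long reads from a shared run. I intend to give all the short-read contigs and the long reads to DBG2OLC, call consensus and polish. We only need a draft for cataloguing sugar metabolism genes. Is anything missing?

Go ahead with all the contigs. Screening them by depth and length matters in large, repeat-rich genomes, where collapsed repeats act as misleading anchors and connect long reads from unrelated regions. Your yeast is only about 1% repetitive, so there is little of that confusion to remove. Run DBG2OLC with long reads of at least 1 kb, use the same contigs for consensus, and polish with the Illumina data. Before cataloguing genes, confirm that the draft is near 11 Mb, has good BUSCO recovery and shows even coverage by properly paired reads.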